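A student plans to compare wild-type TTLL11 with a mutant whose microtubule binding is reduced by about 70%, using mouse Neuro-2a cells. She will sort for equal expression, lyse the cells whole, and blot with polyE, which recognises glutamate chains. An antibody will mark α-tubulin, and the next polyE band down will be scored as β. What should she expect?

Her assignment rests on a single coordinate in a complex mixture. Unrelated species can share a coordinate, and the observer tends to see whichever was expected. In drug analysis, an unfamiliar crystal form can be called amorphous because one of its Raman bands sits exactly where the melted drug's does.

Here the expected species is β-tubulin, and there is a known candidate for its double. In HEK293T cells, TTLL11 glutamylates an unidentified protein between the two tubulins, even when its microtubule binding is defective. Should Neuro-2a cells behave similarly, her chosen band will change little, and she may wrongly decide that binding hardly matters.

The prediction remains open until she establishes the pattern in this line. She should separate the tubulins on a 10%, pH 9 gel with 74:1 acrylamide:bis and a suitable SDS, such as Sigma L5750, and stain for β as well as α on the polyE membrane. Any intervening band gets its own box. Only signal coinciding with β, normalised to total tubulin, should enter the comparison, and that is where she should look for a marked fall.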